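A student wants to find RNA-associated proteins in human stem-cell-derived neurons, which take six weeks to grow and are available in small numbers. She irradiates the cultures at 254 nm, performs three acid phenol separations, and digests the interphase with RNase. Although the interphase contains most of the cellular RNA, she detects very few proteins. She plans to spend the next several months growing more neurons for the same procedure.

Question 1: Why does her RNA yield fail to predict her protein yield?

Answer: Moving a transcript to the interphase takes only a few crosslinks, whereas each protein molecule generally needs its own link to be retained. UV likely misses most bound molecules, so growing more cells is an expensive way to compensate.

Question 2: What should she try instead?

Answer: She should crosslink with 0.1% formaldehyde in PBS for 10 minutes at room temperature, stop the reaction with 125 mM glycine for 5 minutes, and continue with her separations and digestion. Such light fixation survives extraction and retains much more protein, making it suitable for discovery in scarce cells.

Question 3: How can she trust the extra proteins?

Answer: Evidence beyond HEK293T cells and a few markers is lacking, so she should examine equal fractions of formaldehyde, UV, uncrosslinked and no-RNase preparations. She should see RNase-dependent recovery of hnRNP C and SRSF1, with neither histone H3 nor actin. Because formaldehyde can retain proteins through their neighbors, any claim of direct binding still needs UV confirmation.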